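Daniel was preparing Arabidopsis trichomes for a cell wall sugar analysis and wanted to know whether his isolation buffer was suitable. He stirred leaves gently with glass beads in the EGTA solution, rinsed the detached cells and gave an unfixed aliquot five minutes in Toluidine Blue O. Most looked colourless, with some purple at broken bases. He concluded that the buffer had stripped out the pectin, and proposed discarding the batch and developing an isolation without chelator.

Daniel should keep the batch and stain it for longer. Stirred trichomes commonly look empty of pectin at five minutes yet become pink-purple within an hour. Vortexed ones colour quickly, probably because damage admits dye, which would also explain his purple bases. He should hold another aliquot in 0.01% dye for 60 minutes, capped and dark at room temperature, then score whole cells with the pale ones included. An hour is only a starting point, so lingering paleness calls for more time and a Ruthenium Red check. His present slide cannot justify changing the buffer.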